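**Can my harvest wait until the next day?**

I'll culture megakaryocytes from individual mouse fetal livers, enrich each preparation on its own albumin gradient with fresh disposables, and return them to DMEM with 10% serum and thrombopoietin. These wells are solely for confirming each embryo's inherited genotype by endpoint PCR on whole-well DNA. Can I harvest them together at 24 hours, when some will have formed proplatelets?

**Best answer**

Carryover between embryos is the familiar concern, and separate gradients and disposables address it.

Leaving mature cells amid growth signals can suppress a final step that needs the cycle to rest. Thus your wells may make fewer proplatelets than they would after serum withdrawal, which appears to hold cells in G1 and can work even in marrow cultures lacking hirudin. The benefit varies by lab, so anyone after proplatelets should verify it side by side.

Your readout, however, is an inherited allele, which is the same whether a cell stays round or extends proplatelets. A lower proplatelet yield can't change the call. Keep the serum, harvest all the wells at 24 hours, and run the PCR with your normal controls.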